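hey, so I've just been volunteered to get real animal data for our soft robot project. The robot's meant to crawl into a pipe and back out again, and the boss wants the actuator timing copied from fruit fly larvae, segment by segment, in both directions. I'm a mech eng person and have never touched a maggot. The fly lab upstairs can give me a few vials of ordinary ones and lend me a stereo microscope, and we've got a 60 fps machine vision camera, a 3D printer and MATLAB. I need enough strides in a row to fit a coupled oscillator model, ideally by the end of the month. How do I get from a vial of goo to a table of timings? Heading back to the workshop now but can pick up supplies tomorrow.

Film forward crawling in snug agarose channels, which keep the larvae straight. They rarely reverse for more than two strides unprompted, so tie dental floss just behind the head, which prompts backward runs of about three to ten.

1. Buy multistrand floss, and ask upstairs for third instars (about 4 mm long), agarose, Petri dishes, coverslips, forceps and a fine paintbrush.
2. Print a mould, ideally in resin, with ridges 30 mm long, 1 mm high and 0.8 to 1.4 mm wide. Microwave 2% agarose in water, cool to about 50 °C, cast a thin slab and peel it off after 30 minutes. If your prints are rough, cast around 1 mm wire.
3. Brush out a large, active larva, rinse it in water and load it into the narrowest channel it crawls along freely. Cover with a coverslip, keeping it damp but not flooded. The end with black hooks is the head.
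4. Film at 60 fps with oblique light, a roughly 12 mm field and a scale in view. Flip the assembly if needed to see the belly, whose bands of tiny spines mark the segments. Aim for five to ten consecutive strides from ten larvae, at roughly a second per stride.
5. For reversing, knot one floss filament around the thorax, ahead of the first broad band, and leave it on. Practise on spares, aiming to indent the skin without cutting it. Put the larva on thin 0.8% agarose, invert the dish, wait 30 seconds and film for one to two minutes, keeping straight runs. If tying fails, try a channel's dead end or touch the head with a bristle.
6. In MATLAB, stack the intensity along the body axis against time and trace the eight abdominal bands. If contrast is poor, click them in every third frame.
7. Calculate segment lengths from neighbouring bands and define onset as 20% of full shortening. Tabulate larva, direction, run, stride, segment, onset and contraction duration.

Fit each direction separately, pooling runs and expressing lags as fractions of the stride period so they scale to your actuators. Trust those fractions over absolute speed, which the tie may alter. Record channel width and temperature, since both affect timing, and take one larva all the way through to the table before filming the rest.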